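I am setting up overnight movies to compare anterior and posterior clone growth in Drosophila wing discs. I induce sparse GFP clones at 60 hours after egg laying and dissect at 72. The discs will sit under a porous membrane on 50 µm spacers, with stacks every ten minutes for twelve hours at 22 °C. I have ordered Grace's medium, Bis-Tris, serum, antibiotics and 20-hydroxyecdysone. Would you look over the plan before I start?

Your mounting and timing are sensible, but put adenosine deaminase (ADA) on that order. Your ingredients make a medium developed mainly for older discs. At your stage, growth may dwindle overnight without visible damage, making both compartments seem slow and obscuring any difference. ADA breaks down adenosine, an inhibitor of fly cell proliferation, and is reported to help young discs especially.

Buffer 47 ml of Grace's with 5 mM Bis-Tris, bring it to pH 6.6–6.7, and filter. Mix in 2.5 ml of fetal bovine serum and 0.5 ml of 100× penicillin-streptomycin. On the day, add 20-hydroxyecdysone to 20 nM and 41.5 µl of fresh 10 µg/ml ADA, for a final 8.3 ng/ml. Don't buy methoprene, which reportedly brought no improvement.

Neither the best dose nor the size of the gain is established, so spend your first night on siblings with and without ADA, including some that you never illuminate. Compare mitoses and hourly volume growth toward morning, since a whole-night average can conceal a stall. Explore insulin, oxygen or compression if the supplemented discs also stop.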